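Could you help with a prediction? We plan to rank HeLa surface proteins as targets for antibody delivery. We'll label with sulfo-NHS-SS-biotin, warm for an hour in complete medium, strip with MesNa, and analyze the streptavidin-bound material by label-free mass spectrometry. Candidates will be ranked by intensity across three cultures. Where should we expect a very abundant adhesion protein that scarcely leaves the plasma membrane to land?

Your ranking treats surviving a treatment as proof of having been sheltered from it. But treatments usually miss a little of what is exposed, and a little of something plentiful can outweigh most of something rare.

Any adhesion protein that keeps its biotin through MesNa will reach the beads as though it had been endocytosed. Imagine a million labeled copies with 2% escaping reduction. Those 20,000 outnumber the 5,000 from a receptor that internalizes half of its 10,000 copies. Your stationary protein could rank high, and you might raise antibodies against a poor delivery target.

Whether it will depends on your stripping. Results are mixed, with HeLa residuals from about 2% to below 0.1% in different labs, for reasons nobody has established. Measure yours in labeled cells that are stripped without ever being warmed, and measure uptake in warmed cells alongside, both relative to unstripped cells.

If the leftovers could reorder your list, follow the strip and iodoacetamide quench with free streptavidin, 25–50 µg/mL in PBS with 1% BSA, for 30 minutes at 0–4 °C. Intact membranes keep it away from the internal pool. Check that the never-warmed signal drops to that of unlabeled cells, and wash about five times so that no excess masks internal biotin at lysis. Take a never-warmed sample through the identical workflow, and subtract it from each peptide before ranking anything.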